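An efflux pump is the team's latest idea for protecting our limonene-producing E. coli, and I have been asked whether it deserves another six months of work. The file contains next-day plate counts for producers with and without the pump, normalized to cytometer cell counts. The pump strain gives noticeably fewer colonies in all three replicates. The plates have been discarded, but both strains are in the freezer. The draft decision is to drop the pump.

Each number in this file is the count of cells able to form colonies, multiplied by the proportion that had done so by morning. Under product stress, stragglers can emerge for about five days, and one genetic change may shift that proportion. The pump strain could survive better while recovering later, and all three replicates would hide it equally.

Before deciding, I will regrow independent cultures, include an inactive-synthase control, take cytometer totals, and spread several dilutions on nonselective agar beside blank plates. Following the overnight count at 37°C, I will keep everything from drying at room temperature and tick off new colonies each day. There is little evidence on timing for limonene, so I will continue for five days or longer, until neither producer has gained a colony for two days.

Final tallies of about 30–300, divided by mL plated and by the fractional dilution, give CFU/mL. My verdict on the pump will rest on final CFU per total cell, with recovery speed noted as a separate trait.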